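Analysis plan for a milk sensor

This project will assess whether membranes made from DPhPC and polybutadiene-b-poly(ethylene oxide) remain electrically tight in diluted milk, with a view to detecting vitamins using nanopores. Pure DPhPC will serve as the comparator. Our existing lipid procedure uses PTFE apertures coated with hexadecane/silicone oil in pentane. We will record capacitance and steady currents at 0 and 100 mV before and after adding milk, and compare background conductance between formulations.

The primary analysis will use only membranes formed in silicone-free equipment after pretreatment with 4% v/v hexadecane in pentane. This departure from our procedure applies to both groups. Although DPhPC seals with either coating, the hybrid reportedly leaks with the silicone mixture. Retaining it could handicap one group before any milk was added.

For each membrane, we will calculate G = [I(100 mV) − I(0)]/(100 mV), which gives nS when currents are in pA. Milk exposure will proceed when G is below 0.1 nS and capacitance is consistent with a thin membrane. Failures will be reported by formulation.

The oil incompatibility has been described only qualitatively, for one short copolymer in 150 mM NaCl. We will therefore first test it in our own buffer, pairing each formulation with each coating in several independent preparations. Refolding on an already coated aperture will not count as independent, because the oil persists. If conductance is elevated only where hybrid and silicone oil meet, we will attribute it to that pairing and will not count it against the formulation.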